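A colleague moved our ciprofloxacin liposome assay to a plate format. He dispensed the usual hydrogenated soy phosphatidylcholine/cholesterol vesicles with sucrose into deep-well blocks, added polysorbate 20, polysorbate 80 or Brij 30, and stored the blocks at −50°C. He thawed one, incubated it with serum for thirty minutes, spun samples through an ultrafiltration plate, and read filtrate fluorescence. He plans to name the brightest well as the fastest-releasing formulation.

The brightest well need not release fastest. A single endpoint includes everything that leaked during freeze-thaw, and filtration hides damaged material by holding back the lipid.

First, thaw a spare block at room temperature, mix, and inspect samples in clear tubes immediately and thirty minutes later. Exclude any with deposits or increasing haze. Expect polysorbate 80 to fail, since it agglomerates these vesicles on freezing despite sucrose. Polysorbate 20 and Brij 30 should remain dispersed with about four parts sucrose to one part lipid by weight.

Next, add a time-zero filtration, plus unfrozen and surfactant-free frozen wells. Convert fluorescence to percent free drug, then tabulate R0 as the burst and 100 × (R30 − R0)/(100 − R0) as subsequent release. The compatible surfactants should mainly raise R0. The remainder should release at around half the unfrozen rate, somewhat faster with Brij 30, because freezing crystallizes it.

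Freezing at −50°C is workable, but leakage can be greater and less consistent than with liquid nitrogen. The supporting evidence is sparse, so replicate across blocks before ranking.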